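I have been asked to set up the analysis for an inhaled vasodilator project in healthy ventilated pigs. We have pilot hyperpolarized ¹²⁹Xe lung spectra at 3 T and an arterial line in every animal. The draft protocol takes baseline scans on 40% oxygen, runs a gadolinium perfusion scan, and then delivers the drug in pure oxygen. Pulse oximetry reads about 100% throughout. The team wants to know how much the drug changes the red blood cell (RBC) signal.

These spectra arise as xenon passes from the airspaces through tissue into red cells, resonating differently in each. In pigs, the RBC resonance moves down as oxygenation rises, opposite to humans, and seems to continue after hemoglobin is full. Our flat oximeter trace therefore cannot stop me from crediting an oxygen effect to the drug.

I will first estimate that effect from arterial oxygen pressure, using shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm between 180 and 390 mmHg. The gas switch alone could lower the peak about 2 ppm, broaden it about 10 Hz and raise the RBC-to-membrane ratio by a fifth.

So I need drug-free scans at both oxygen settings and some between, in random order. I will fix lung inflation, wait about 20 minutes per setting and draw arterial blood just before scanning. Gadolinium goes last, since it could disturb the shifts.

I will fit in the time domain, with Lorentzian gas and RBC lines and a Voigt membrane line. Starting values will come from our averaged spectrum, because human bounds around 218 ppm could miss the peak entirely.

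Alongside gas-referenced shifts, I will report RBC-membrane separation. The membrane should move only about 0.1 ppm. If both peaks move equally, I will suspect the reference.

Next I will regress drug-free shift on PaO₂ and test a − b × ln(PaO₂) for curvature. Linewidth and its interaction with shift enter any PaO₂ predictor only if they help in held-out pigs. Regional comparisons must match lobes, since both quantities vary across the lung.

The candidate drug effect is whatever differs from drug-free values at matching PaO₂. My planning numbers rest on thin evidence, so I will check that returning to 40% restores baseline. I will not extend the curve to other species or diseased lungs, or treat regional oxygen maps as validated.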